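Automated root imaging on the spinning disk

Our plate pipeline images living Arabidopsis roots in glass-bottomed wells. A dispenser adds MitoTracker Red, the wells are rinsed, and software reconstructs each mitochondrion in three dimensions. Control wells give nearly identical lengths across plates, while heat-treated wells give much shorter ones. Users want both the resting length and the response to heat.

1. Obtain resting length from dye-free wells of seedlings stably expressing a matrix fluorescent protein. MitoTracker Red can inflate apparent size and elongation, and a dispenser reproduces that bias on every plate.
2. Include stained and mock-stained reporter wells, matched for solvent, timing, rinses, cell layer and light history. Evidence on the bias is sparse, so its size must be measured here.
3. Segment the reporter channel identically in both sets, so that only staining differs. Average the seedling medians and compute percentage bias as 100 × (stained / mock − 1). Calculate its confidence interval across seedlings, since mitochondria within a root are not independent.
4. Overlay both channels in stained roots. Wider dye outlines suggest a labeling or imaging artifact, although matching outlines still allow real elongation.
5. If bias appears, reduce dose and loading time. Retest until the interval excludes errors that would alter the conclusion.
6. Keep the heat result as evidence of a response, because strong changes can show between identically stained groups. Confirm its magnitude in unstained reporter roots.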